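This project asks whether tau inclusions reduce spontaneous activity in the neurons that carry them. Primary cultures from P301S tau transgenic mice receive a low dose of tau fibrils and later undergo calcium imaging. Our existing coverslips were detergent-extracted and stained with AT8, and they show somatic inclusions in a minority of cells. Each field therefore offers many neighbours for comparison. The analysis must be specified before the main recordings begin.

Neighbours will be accepted as unaffected only after comparison with unseeded P301S cultures. Extraction can remove widespread diffuse and punctate AT8 signal induced by seeding. If a fraction f of controls is equally impaired, we would measure only (1 − f) times the true effect.

1. We will pilot seeded and unseeded P301S cultures, fixing in 4% paraformaldehyde without detergent, then permeabilising and staining for AT8 and a neuronal marker. Evidence for the hidden staining is limited and results differ between laboratories, so this pilot will decide our classification.
2. If negative neurons are scarce, we will reduce seed dose or incubation time. Failing that, unseeded cultures will be the reference, and we will make no claim about cell autonomy.
3. We will record P301S and wild-type cultures, each seeded and unseeded.
4. If AT8 separates the pilot groups, recorded coverslips will be stained without extraction, and extracted sisters will confirm insoluble aggregates. If it does not, inclusions will be scored blind using MC1, pFTAA or extraction, omitting steps 6 and 7.
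5. Somata and neurites will be imaged at a sensitive exposure and a lower one for inclusions, identically across conditions.
6. Thresholds for somatic intensity, neuritic intensity and puncta density will start at the 95th to 99th percentiles of identically processed, unseeded P301S neurons. These cutoffs are unvalidated.
7. A scorer blind to activity will label neurons as inclusion-bearing (dense somatic aggregates), early-pathology (signal above baseline without inclusions) or apparently unaffected (within baseline in the soma and all traceable processes).
8. We will compare classes within coverslips and, if the pilot succeeded, relate activity to continuous AT8 burden.

With either classification, we will vary thresholds and test whether negative neighbours function like unseeded P301S neurons. Any deficit will be reported as compatible with undetected pathology or network effects. Associations with early pathology will be treated as correlational.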